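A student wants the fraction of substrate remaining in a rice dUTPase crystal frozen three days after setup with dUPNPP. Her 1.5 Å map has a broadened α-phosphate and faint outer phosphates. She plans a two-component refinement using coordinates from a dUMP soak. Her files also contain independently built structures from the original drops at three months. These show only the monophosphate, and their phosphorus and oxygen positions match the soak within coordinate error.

Diffraction averages over unit cells. If every site is filled and a fraction q holds substrate, the ligand density is

ρ = qρ(substrate) + (1 − q)ρ(product formed in place).

Fitting a reference product at the correct q therefore leaves approximately

Δρ = (1 − q)[ρ(product formed in place) − ρ(reference)].

This residual matters when product made in the crystal keeps its post-inversion pose while added product relaxes. An oxygen on the attack axis then goes unmodelled, and the reference must come from fully reacted analogue co-crystals.

Here the three-month structures show the product formed in place, and it coincides with the soaked ligand. The bracketed term is effectively zero, so she can use the soak as planned.

Only substrate contributes outer phosphate density, since the old crystals show that the cleaved group leaves none. She should estimate q from those atoms, assign soaked dUMP 1 − q, and refine with both phosphates tetrahedral. If the difference map is clean and the leaving-group B-factors are reasonable, she can report q as the fraction remaining.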